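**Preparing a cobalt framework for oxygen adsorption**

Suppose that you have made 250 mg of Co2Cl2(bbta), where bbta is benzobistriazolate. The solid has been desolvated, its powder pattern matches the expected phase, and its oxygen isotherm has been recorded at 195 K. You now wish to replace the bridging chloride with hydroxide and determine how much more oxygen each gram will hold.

The choice of base matters most. The published KOH route can deposit significant Co(OH)2, probably because concentrated hydroxide pulls cobalt away from the linker. Chloride still disappears and framework reflections survive, yet a sample containing one-tenth nonporous solid adsorbs about one-tenth less per gram.

A large excess of weak base supplies hydroxide gently. For 1 M ammonia, [OH⁻] ≈ √(Kb × C), which gives about 4 mM with Kb = 1.8 × 10⁻⁵. The equilibrium replaces whatever is consumed.

Soak the batch in 250 mL of 1 M aqueous ammonia for 24 hours at room temperature. Filter, and repeat twice with fresh solution. Follow with three daily water soaks, continuing if the liquid remains basic. Rinse with methanol, activate under vacuum at 160 °C for 12 hours, and store under nitrogen.

Evidence against KOH is limited and laboratories differ, so verify your own product. Measure residual chlorine, obtain a CHN analysis, and look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation.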